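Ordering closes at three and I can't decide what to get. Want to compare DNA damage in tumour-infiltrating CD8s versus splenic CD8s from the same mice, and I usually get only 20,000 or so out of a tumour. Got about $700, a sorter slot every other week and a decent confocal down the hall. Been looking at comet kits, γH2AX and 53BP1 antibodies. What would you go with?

I'd buy the γH2AX and 53BP1 antibodies and count foci on the confocal. Imaging works with a few thousand cells, and colocalised foci are better evidence of double-strand breaks than γH2AX alone, which also rises with replication and apoptosis.

Get mouse anti-γH2AX (clone JBW301) and a rabbit anti-53BP1 validated for mouse immunofluorescence, in small sizes if available. They may take most of your $700, so try to borrow highly cross-adsorbed secondaries. Directly conjugated γH2AX is worth choosing if the price is similar, since it avoids anti-mouse secondary binding to endogenous IgG or your sorting antibodies. You'll also need poly-L-lysine and multiwell slides.

Sort live CD8s into serum-coated tubes, using fluorophores that leave your imaging channels free. Settle about 5,000 cells in a small drop per coated well for 20 minutes, fix in 4% paraformaldehyde for 10 minutes, permeabilise in 0.2% Triton for 10 minutes and block in 3% BSA. Start both primaries at about 1:500 overnight at 4°C. Take z-stacks at 63x and score at least 100 nuclei per sample blind, counting pan-nuclear staining separately and treating each mouse as one replicate.

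Put the spleen through the same digestion and sort, because processing can itself cause damage. Ideally, sort CD44-high splenic CD8s and add Ki-67 if you can borrow it, since tumour CD8s are more likely to be cycling and healthy dividing T cells can stain strongly for γH2AX. This may not hold in every model, so check by scoring Ki-67-positive and negative cells separately in each tissue. Practise on spare splenocytes before your next slot, with 2 Gy or an hour of 10 µM etoposide as a positive control.

Flow for γH2AX is better if you mainly want throughput, and it needs no sort. Comet is the better follow-up for showing physical breaks, and your numbers are sufficient, but it is sensitive to handling, so I'd leave the kit for now.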